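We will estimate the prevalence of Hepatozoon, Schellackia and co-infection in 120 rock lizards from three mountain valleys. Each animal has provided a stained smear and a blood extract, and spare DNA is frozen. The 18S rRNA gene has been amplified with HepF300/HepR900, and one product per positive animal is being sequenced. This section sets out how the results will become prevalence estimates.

The usual approach assigns each lizard to its best sequence match and recognizes co-infection by double peaks. That undercounts Hepatozoon and co-infections, because these primers preferentially copy eimeriorinids, including Schellackia, and can leave no visible sign of accompanying Hepatozoon.

We will therefore code every eimeriorinid read as "Hepatozoon undetermined," whatever its quality, while accepting the genus it identifies. Those extracts will undergo hemogregarine-specific HEMO PCR. A verified product, or gamonts on the smear, will establish hemogregarine co-infection. Only a negative independent molecular test will change the code to "not detected," since microscopy overlooks light infections.

For each parasite, we will tabulate results across methods and count any verified positive. With P positive and U unresolved animals, detected Hepatozoon prevalence will span P/120 to (P+U)/120. Light infections may put true prevalence higher, so we will screen everyone by qPCR if funds allow.

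Co-infection will be reported as a minimum, because eimeriorinids can also be missed. The primer preference is thinly documented, and we will check it with known mixtures.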